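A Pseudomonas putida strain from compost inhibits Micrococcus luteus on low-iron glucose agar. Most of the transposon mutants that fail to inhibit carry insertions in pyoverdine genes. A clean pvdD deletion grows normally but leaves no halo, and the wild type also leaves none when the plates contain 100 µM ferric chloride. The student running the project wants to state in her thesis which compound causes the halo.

What she can state follows from the ways a halo could form.

In one explanation, low iron switches on the pathway, and pyoverdine starves Micrococcus of iron. In another, low iron switches on the same pathway, whose machinery or signal supports production of a separate antimicrobial. Both predict inactive pvdD mutants. Both allow normal growth and rescue by complementation. Both also predict suppression by iron, which simply turns the pathway off a second way. Her data cannot choose between them, so she must test where their predictions differ.

First, and above all, only the first explanation predicts that pyoverdine works alone. She should load filtered supernatant onto C18, rinse with water, elute with 70% acetonitrile and dry off the solvent, then check by HPLC for accompanying metabolites. Doses below, at and above the strain's own output go onto the original agar with Micrococcus, beside solvent and iron-saturated controls. A faint effect cannot account for a large halo.

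Second, a separate antimicrobial allows pyoverdine to appear without activity. She should measure both in several low-iron media, including casamino acids, comparing extracts on a single agar because medium affects sensitivity. Her inactive mutants with insertions elsewhere are especially valuable, since any that still make abundant pyoverdine argue that it is insufficient.

Third, different molecules can be separated. She should extract active cultures, both cells and supernatant, with ethyl acetate and retain the aqueous layer containing pyoverdine. Reversed-phase HPLC should end with a hold at 100% acetonitrile to release very hydrophobic material. Every fraction needs assaying, with the deletion strain processed alongside.

Fourth, contributions can combine. If deleting another candidate pathway, such as a lipopeptide cluster, only shrinks the halo, several compounds may be involved.

She can name pyoverdine if it reproduces the halo at natural levels and the activity purifies with it. Until then, the thesis should say that inhibition requires pvdD and low iron, and that the compound is unidentified.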